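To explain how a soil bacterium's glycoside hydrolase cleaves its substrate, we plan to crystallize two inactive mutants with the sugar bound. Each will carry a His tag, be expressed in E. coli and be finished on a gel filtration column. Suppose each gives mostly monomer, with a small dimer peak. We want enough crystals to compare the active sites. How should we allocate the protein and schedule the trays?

The procedure follows from what a chromatogram can tell you. Peak area measures the amount of a species at the time of separation. It does not measure the ability to form a lattice. For at least one His-tagged bacterial protein, reports say that only the initially minor dimer crystallizes. Taking the tallest peak could therefore discard the useful form of either mutant.

Amounts can also change with time. In that same protein, the dimer reportedly overtakes the monomer within about three days at 4 °C, probably through slow exchange. Yet the stored protein gradually stops crystallizing, for reasons still unknown. More dimer therefore need not mean more crystals. Your hydrolase may behave differently, so both the species and its age have to be tested. This gives a workable order of operations, although others might serve as well.

1. Since abundance cannot identify the winner, collect monomer and dimer separately for each mutant and keep both.
2. Since waiting may change the sample, concentrate and screen each pool immediately. The other protein can be screened at 15–20 mg/mL, but adjust to your enzyme's solubility.
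3. Since the refrigerator cannot be assumed safe, flash-freeze the remainder in liquid nitrogen. Grow crystals from a thawed aliquot before counting on that stock.
4. If dimer gives a reproducible hit and you need more, isolate the effect of age. Set replicate drops with fresh dimer, and hold a small portion of that preparation, unseparated or monomer, at 4 °C for three days. Separate it and immediately set its dimer in the same condition at the same concentration.

If the aged dimer performs as well, try ageing a larger portion. If it performs worse, purify again. For the first round, book each mutant's column run and crystallization screens for the same day, with plates for both pools.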